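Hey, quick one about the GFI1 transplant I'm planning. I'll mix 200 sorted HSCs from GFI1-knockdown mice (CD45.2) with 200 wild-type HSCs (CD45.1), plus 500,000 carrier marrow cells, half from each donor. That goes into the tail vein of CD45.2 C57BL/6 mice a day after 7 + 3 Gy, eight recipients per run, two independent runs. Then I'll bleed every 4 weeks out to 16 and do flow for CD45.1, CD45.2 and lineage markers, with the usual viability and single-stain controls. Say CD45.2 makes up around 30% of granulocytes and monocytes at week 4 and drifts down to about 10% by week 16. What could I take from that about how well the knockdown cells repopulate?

The starting point is the input ratio. Each side supplies 200 sorted HSCs and 250,000 carrier cells. At roughly one HSC per 10,000 to 20,000 marrow cells, the carrier adds only about 10 to 25 per side, along with progenitors that contribute early. Because it is split evenly, equal performance should still give about 50% CD45.2.

Surviving host cells also carry CD45.2 and will be counted as knockdown. After 10 Gy and a graft this size, however, host myeloid output is usually only a few percent. Granulocytes and monocytes turn over within days, so pre-existing cells are gone by week 4, unlike radioresistant T cells. Host cells would have to supply about 20 percentage points at week 4 and then disappear to explain the whole decline, which is unlikely. Any host contribution also flatters the knockdown, so it cannot create the deficit. It matters mainly at the end: a 5% background would put true knockdown output near 5% rather than 10%.

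GFI1 also governs neutrophil differentiation, so reduced myeloid output could reflect maturation rather than stem cell function. Low GFI1 tends to favour monocytic cells at the expense of neutrophils, though, so a progressive loss across both populations fits failing stem or progenitor supply better. The B-cell data offer a useful cross-check.

The result would show that knockdown cells engraft but compete poorly and lose ground over time. Their output relative to wild type is about 30:70, or 0.4, at week 4, and 10:90, or 0.1, at week 16, when blood production largely reflects long-term HSCs. That is roughly a ninefold long-term myeloid disadvantage, possibly larger given host background. It is consistent with impaired HSC maintenance, although blood alone cannot separate this from reduced output per HSC or establish that the remaining 10% is all donor-derived.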